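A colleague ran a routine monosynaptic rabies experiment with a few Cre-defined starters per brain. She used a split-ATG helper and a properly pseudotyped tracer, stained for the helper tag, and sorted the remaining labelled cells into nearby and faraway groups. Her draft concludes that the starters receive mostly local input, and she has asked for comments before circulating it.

Most people would first divide nearby cells by faraway cells, as she did. That overstates local input: despite her precautions, Cre-independent TVA expression lets tracer directly into tag-negative neighbours, sometimes enough to explain all sparse local labelling. She needs several animals lacking Cre, with identical injections and survival times. After confirming that their distant regions are clean, she should subtract their mean count from her local counts only, then repeat with their highest count. Her conclusion should withstand both. Until then, her ratio is an upper estimate.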